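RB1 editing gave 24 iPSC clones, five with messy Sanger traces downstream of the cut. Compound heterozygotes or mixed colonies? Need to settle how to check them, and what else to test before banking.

Most are probably clones with two different alleles, either two indels or one indel plus wild type. Mixed colonies can look identical by eye, so count the alleles and check their proportions.

1. Run the traces through ICE, TIDE or DECODR against the parental trace. Two alleles near 50:50 suggest a heterozygote or compound heterozygote, while three or more, or a skewed ratio, suggest a mixture. If the fit is poor, check the PCR on a gel and sequence from the other side.

2. Confirm promising clones by amplicon sequencing, or clone the PCR product and sequence 12 to 20 bacterial colonies. Favor frameshifts on both alleles.

3. Subclone any doubtful line you need and genotype 8 to 12 subclones. This is decisive, because a true compound heterozygote passes both alleles to every subclone, whereas a mixture separates.

Check the clean, apparently homozygous clones too, since a large deletion or loss of heterozygosity can hide one allele. Use long-range PCR, copy number qPCR or ddPCR, and flanking SNPs that are heterozygous in the parent.

Freeze backup vials now, then take your best four to six through these tests:

1. Confirm RB loss by western blot beside the parent, ideally with an antibody that would detect truncated protein. Immunostaining also reveals residual RB-positive cells.

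2. Check the karyotype and run a SNP array, watching for 20q11.21 gain, which banding usually misses. Sequence TP53 and ideally BCOR, since acquired mutations could confound a tumor phenotype.

3. Sequence the top five to ten predicted off-target sites, and test for integration if you used plasmids.

4. Confirm OCT4 and TRA-1-60 expression, differentiation capacity, STR identity and freedom from mycoplasma.

Bank two or three independent null clones at 10 to 20 vials each, plus unedited clones from the same experiment as controls, and test thaw a vial of each. Keep a verified heterozygote too, as it models the carrier state.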